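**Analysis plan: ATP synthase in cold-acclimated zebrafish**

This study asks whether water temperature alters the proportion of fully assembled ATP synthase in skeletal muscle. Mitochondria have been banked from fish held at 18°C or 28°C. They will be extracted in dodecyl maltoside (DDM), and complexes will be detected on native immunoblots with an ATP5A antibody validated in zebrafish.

The primary outcome will be holoenzyme signal divided by whole-lane ATP5A signal on high-resolution clear-native PAGE, treated as semi-quantitative. Extracts will share one titrated DDM-to-protein ratio. All solutions will lack Coomassie, and the cathode buffer will contain 0.05% deoxycholate and 0.02% DDM.

Blue-native gels will not supply this outcome, because Coomassie G-250 can sever F1 from Fo, possibly unequally between temperature groups. Varying the detergent alone would leave that cause untested. As support for the effect is qualitative, one extract per group will undergo both separations, and F1 unique to the dyed run will be flagged as a likely artefact.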